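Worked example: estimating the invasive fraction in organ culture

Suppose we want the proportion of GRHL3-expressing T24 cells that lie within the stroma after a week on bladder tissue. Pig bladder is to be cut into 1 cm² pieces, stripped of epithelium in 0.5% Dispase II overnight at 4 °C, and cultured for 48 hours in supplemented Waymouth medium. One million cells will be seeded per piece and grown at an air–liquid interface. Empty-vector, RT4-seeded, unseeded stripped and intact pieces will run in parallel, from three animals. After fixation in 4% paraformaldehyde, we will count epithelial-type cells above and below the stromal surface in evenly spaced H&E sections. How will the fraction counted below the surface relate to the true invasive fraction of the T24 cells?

H&E does not reliably distinguish pig urothelium from human tumour cells, so any pig cells that survived stripping and regrew would be counted above the surface and lower the apparent invasive fraction. To matter, they would have to form a substantial share of the surface population.

That is unlikely here. Overnight Dispase releases the urothelium at the basement membrane, leaving at most scattered remnants. A million T24 cells on 1 cm² is roughly several monolayers' worth, so even if only some attach, these rapidly dividing cells will cover the surface and greatly outnumber any survivors. The unseeded stripped pieces from the same animals would also reveal regrowth, since remnants there have the whole surface to themselves.

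We can therefore treat the counted cells as T24 and calculate below/(above + below), pooling the evenly spaced sections for each piece. For example, 150 cells below and 850 above would give 15%. The counted fraction should closely approximate the true invasive fraction, within ordinary sampling error.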